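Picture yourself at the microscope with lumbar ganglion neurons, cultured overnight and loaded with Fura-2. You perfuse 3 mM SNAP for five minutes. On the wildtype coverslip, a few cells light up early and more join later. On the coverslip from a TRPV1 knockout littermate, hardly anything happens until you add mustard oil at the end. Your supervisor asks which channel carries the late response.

Go back to wildtype cells and block each channel acutely before you answer. Three minutes ahead of SNAP, put 1 µM BCTC on one coverslip to inhibit TRPV1, and 100 µM AP-18 on another to inhibit TRPA1. Expect the late response to mostly survive BCTC and yield to AP-18.

So why was your knockout quiet? Those neurons have never had TRPV1, whose ongoing activity may keep TRPA1 in working order. You removed one channel and may have weakened two. And the mustard oil? A strong dose can drive even an impaired partner.

Now try waking that partner up. Give half your knockout coverslips 100 µM forskolin with 50 µM m-3M3FBS for ten minutes. Late responses should partly return, whereas double knockouts should remain quiet.

Please hold this lightly. The evidence is narrow, the mechanism is untested, and findings vary between groups. Nor is it a rule about weak agonists, since lidocaine still recruits plenty of TRPV1 knockout neurons, with smaller signals. Try your own compound in each genotype, and record both how many cells respond and how strongly.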